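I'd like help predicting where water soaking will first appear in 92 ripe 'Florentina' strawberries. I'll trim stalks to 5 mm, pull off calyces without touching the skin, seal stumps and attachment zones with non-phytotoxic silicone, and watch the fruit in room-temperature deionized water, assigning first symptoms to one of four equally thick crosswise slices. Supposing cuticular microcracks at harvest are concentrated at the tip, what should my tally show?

Your tally depends on whether water does its damage where it enters, so I'd trace it from the bath inward. Intact cuticle admits water slowly, while microcracks let it straight through to the cells beneath. Some will move deeper into the flesh, but the cells beside a crack meet nearly pure water first and should burst first. Their sap partly escapes into the bath, where it is diluted, and partly floods nearby air spaces, producing the translucent patch you score. First symptoms should therefore sit close to the cracks, provided the fruit, which tend to float, are wetted all over.

The competing entrance is the calyx end, where pulling could tear skin or leave openings. To shift your result, those wounds would have to stay exposed and beat the tip's cracks in a large share of the fruit. You are avoiding contact with the skin and sealing both the stump and the attachment zone with a harmless sealant, which covers the places likely to be injured. An occasional imperfect seal might produce a patch at the silicone edge, but is unlikely to move the peak.

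The last step turns a patch into a slice number. Equally thick slices don't carry equal areas of skin, and on a conical berry the tip slice has the least. That would reduce its count if symptoms began at random, but with the cracks concentrated there, it should only soften the excess. A patch noticed late may also cross a boundary, although its centre should usually identify the right slice.

I'd expect the tip slice to have the largest count, clearly above the 23 of 92 that an even split would give, with fewer first symptoms in the neighbouring slice and relatively few toward the calyx. The exact share depends on how strongly the cracks are concentrated, and soaking should subsequently spread beyond the tip.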